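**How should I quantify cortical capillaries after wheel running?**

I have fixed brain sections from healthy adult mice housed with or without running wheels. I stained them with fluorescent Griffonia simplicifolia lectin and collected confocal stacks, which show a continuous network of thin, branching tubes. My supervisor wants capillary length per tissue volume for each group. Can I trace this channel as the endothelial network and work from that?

Yes, you can. The setting in which to doubt that reading is a suspension of rat brain arterioles dissociated with Liberase TM and trypsin. There, the lectin can label smooth muscle while missing CD31-positive endothelium, so a positive population of a little over half is probably muscle. Reports vary between labs, and anyone using such digests should check with a CD31 co-stain.

You have sections of mouse brain, where this lectin is an established endothelial label, so the ordinary analysis applies.

1. Sample matching cortical regions with the same imaging settings, blind to housing group.
2. Segment the tubes using one thresholding rule. Leave out any isolated, finely branched cells, since microglia can also bind the lectin.
3. Exclude larger vessels with a diameter cutoff chosen in advance.
4. Skeletonize the network in three dimensions and divide its total length by the tissue volume imaged.
5. Average the stacks within each mouse, then compare groups with the mouse as the experimental unit.

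Report the result as capillary length density in mm per mm³.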